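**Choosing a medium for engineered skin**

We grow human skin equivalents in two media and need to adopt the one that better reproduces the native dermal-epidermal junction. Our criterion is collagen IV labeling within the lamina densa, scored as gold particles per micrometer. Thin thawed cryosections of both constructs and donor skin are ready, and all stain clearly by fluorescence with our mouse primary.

1. Plan three antibody layers for every sample. Gold secondaries may barely label compact matrix that fluoresces well, probably through poor penetration. A looser, less mature junction could then score highest.
2. Refix in 4% paraformaldehyde for 20 minutes, wash, quench with 50 mM glycine, and block in 2% IgG-free BSA to limit background.
3. Incubate with primary overnight at 4°C. Wash after this and each later antibody to remove unbound reagent.
4. Add unconjugated rabbit anti-mouse IgG for two to three hours, starting at the fluorescent secondary's concentration. This bridge is the key step, because it may reach buried primaries and present more sites for gold.
5. Add 12 nm gold anti-rabbit at about 1:15 for two hours, since the gold must recognize the bridge. Wash, then secure it with 2% glutaraldehyde.
6. Count no-primary, no-bridge and conventional two-layer sections too, because the benefit needs confirming for this target.
7. Rank the media against donor skin only if labeling clearly exceeds background. Treat counts as relative, since access may still differ.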